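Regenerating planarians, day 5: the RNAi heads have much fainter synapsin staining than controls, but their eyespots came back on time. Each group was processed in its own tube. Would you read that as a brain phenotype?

Not yet. With one tube per group, a staining difference looks exactly like an RNAi effect, and synapsin in planarians is sensitive to small differences in mucus removal, fixation and bleaching. The punctual eyespots argue against a general regeneration delay, but eyes can return over a poorly formed brain, so a real phenotype remains possible.

The quickest check is in the animals you already have. Compare the ventral nerve cords in old tissue, well away from the wound, at identical confocal settings. If those are faint too, suspect the tube, although a body-wide effect on synapsin would look similar. If they match controls and only the new brain is dim, a regeneration defect becomes much more likely. Then turn up the gain and look at shape. Small lobes relative to head size or a missing anterior commissure are better evidence than brightness.

For the repeat, use about ten size-matched animals per group, split across at least two tubes each, with shared solutions and one antibody master mix. Time the HCl or NAC step carefully. Better still, also process some control and RNAi animals together, marking one group with a tail notch just before fixation. Add DAPI to outline the brain, score blind, and measure brain signal relative to the old cords.

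Fix at day 5 and again at days 10 to 14 to separate a delay from a lasting defect. If the difference holds, an in situ for a neuronal marker such as pc2 or chat will help distinguish fewer neurons from neurons with less synapsin.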